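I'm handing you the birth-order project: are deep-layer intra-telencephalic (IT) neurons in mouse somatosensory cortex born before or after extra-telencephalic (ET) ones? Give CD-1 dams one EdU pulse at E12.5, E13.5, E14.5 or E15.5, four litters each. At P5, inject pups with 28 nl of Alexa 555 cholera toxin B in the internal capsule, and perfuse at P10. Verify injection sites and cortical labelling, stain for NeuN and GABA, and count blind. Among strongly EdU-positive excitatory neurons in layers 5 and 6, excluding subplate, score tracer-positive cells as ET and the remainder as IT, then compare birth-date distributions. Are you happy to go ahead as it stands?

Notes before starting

The timing looks workable. E12.5 to E15.5 spans most deep-layer neurogenesis, and although daily pulses sample it coarsely, four litters per age should reveal a substantial shift. Counting only strongly labelled nuclei deals with EdU dilution through later divisions. The tracer schedule seems fine too, since descending axons have passed through the internal capsule well before P5, and five days is ample for transport.

The volume bothers me more. Twenty-eight nanolitres is a sphere under 0.4 mm across before diffusion, placed in a tract that fans out over a millimetre or more. Cholera toxin B is also taken up less reliably by intact passing fibres than by terminals. A labelled cell is probably ET, provided the deposit avoids the striatum, where IT axons end. An unlabelled cell could be either. Checking the injection site and seeing cortical label shows that some axons took it up, without telling me what fraction, and NeuN and GABA cannot separate the two excitatory classes.

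Would the misses matter? Suppose 60 of every 100 deep excitatory neurons are ET, counting corticothalamic cells, and I label half. My supposed IT group then holds 40 real IT cells and 30 ET cells. Even at 80 percent labelling, nearly a quarter of it is wrong. Random misses would only shrink the difference, but these are unlikely to be random, because layer 6 corticothalamic and layer 5 descending axons may take up tracer unequally. Missing mainly the early-born layer 6 cells would make IT look older, which could erase or reverse the order. More litters would simply reproduce that bias.

So I won't start it as written. I'm sure the remainder can't be assumed to be IT, though the size of the error is unknown. I'll add Alexa 647 cholera toxin B in the contralateral somatosensory cortex during the same surgery, compare only positively labelled populations within each layer, and leave unlabelled cells unclassified. The conclusion will then apply to callosally projecting IT neurons.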